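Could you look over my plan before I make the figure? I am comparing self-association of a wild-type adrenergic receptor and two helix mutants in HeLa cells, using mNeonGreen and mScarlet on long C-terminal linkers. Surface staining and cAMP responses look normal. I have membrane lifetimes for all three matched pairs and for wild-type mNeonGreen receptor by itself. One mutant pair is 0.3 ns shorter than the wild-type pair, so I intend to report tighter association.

Your only donor-alone sample is wild type. Even a normally signaling mutant with a distant tag can have a baseline shift big enough to explain that gap. How commonly this occurs is unknown, so test yours.

Repeat the session with six transfections, expressing each mNeonGreen receptor with and without its mScarlet counterpart, and add a crowding control. From amplitude-weighted membrane lifetimes at fixed settings, calculate each receptor's efficiency as 1 − τ(with)/τ(without). Pursue tighter association only if the mutant's efficiency remains higher at comparable expression.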